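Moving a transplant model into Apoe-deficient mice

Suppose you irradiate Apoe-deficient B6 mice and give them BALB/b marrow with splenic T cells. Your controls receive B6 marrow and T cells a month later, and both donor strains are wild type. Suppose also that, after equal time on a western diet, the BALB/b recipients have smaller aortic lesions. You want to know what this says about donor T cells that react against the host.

This comparison cannot show that the T cells protect, because donor strain, mismatch and transplant date all changed together. In LDL-receptor-deficient B6 mice, BALB/b grafts sometimes give smaller plaques than separately run B6 grafts, although adding BALB/b T cells to BALB/b marrow makes plaques larger. The gap may stem from donor genetics, the run or the mismatch itself. Findings vary among laboratories, and your recipients have a different genotype, so test for the pattern as follows.

1. Randomize one cohort, balanced for age and sex, to BALB/b marrow alone, BALB/b marrow with BALB/b T cells, B6 marrow alone, or B6 marrow with B6 T cells.
2. As a starting protocol, irradiate with 9 Gy and inject five million marrow cells intravenously, adding five million splenic T cells where assigned.
3. From day ten, feed 21% fat and 0.15% cholesterol for eight weeks. Wild-type marrow supplies ApoE and lowers cholesterol in Apoe-deficient hosts, so confirm that this schedule leaves enough plaque to measure.
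4. Measure lesions in the aortic root and whole aorta, and determine chimerism to compare engraftment.
5. Measure total cholesterol and lipoprotein fractions. BALB/b T cells raise total and VLDL cholesterol in LDL-receptor-deficient hosts, so extra plaque alone does not establish an attack on the artery.
6. Compare the marrow-only groups. A difference is a baseline gap, in which strain and mismatch remain entangled. If they match, a direct, concurrent comparison of the complete grafts is reasonable.
7. Within each donor, subtract mean plaque without T cells from mean plaque with them. Compare those two changes using the interaction between donor and T cells in a two-way analysis.

Set aside the protective reading and postpone any large study until this cohort is scored. Call alloreactivity harmful in your model only if T cells add more plaque with BALB/b donors than with B6 donors.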